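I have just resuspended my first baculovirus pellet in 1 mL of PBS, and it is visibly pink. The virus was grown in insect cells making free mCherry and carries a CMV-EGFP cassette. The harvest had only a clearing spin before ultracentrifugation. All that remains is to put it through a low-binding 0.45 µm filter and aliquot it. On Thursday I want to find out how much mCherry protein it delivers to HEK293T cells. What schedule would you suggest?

Today, aliquot that stock aseptically and leave it unfiltered, even though it has never been through a membrane. Once the virus is concentrated, a filter can take away much of its mCherry delivery and leave the EGFP titre almost intact. The cargo probably escapes from damaged envelopes, although that explanation is unconfirmed. Neither wide pores nor low-binding material can be assumed to protect it. Pink colour is no reassurance either, because escaped mCherry is still pink.

Keep the aliquots at 4 °C, for two weeks at most, and start a contamination culture now. Growth means making a new batch.

On Thursday, add a dilution series to duplicate plates and centrifuge for 30 minutes at 600 × g. Run one through the cytometer after 4–8 hours for mCherry, which answers your question. Run the other at 24 hours for EGFP, which gives the DNA dose.

Next time, put the cleared, dilute supernatant through 0.45 µm PVDF before ultracentrifugation, and use sterile tubes and buffer from then on.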